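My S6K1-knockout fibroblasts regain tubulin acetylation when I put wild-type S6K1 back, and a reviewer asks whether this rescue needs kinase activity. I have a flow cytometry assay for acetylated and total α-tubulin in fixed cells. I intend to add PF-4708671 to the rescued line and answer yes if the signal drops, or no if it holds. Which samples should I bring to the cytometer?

Bring mutant rescue lines as well, because the signal could drop under either answer. Besides stopping catalysis, PF-4708671 pushes S6K1 into a state with high Thr389 phosphorylation, the reverse of what stress does at that site. If the dephosphorylated protein promotes acetylation without acting as an enzyme, the compound would still undo your rescue.

Prepare knockout cells carrying empty vector or wild-type, kinase-dead, non-phosphorylatable Thr389 or phosphomimetic Thr389 S6K1 at similar expression levels. Rescue by kinase-dead protein would argue that catalysis is dispensable. Better rescue by the non-phosphorylatable variant than by the phosphomimetic would point toward phosphorylation state.

Then give the empty-vector and wild-type lines vehicle or 10 µM drug for three hours. A decrease in cells lacking S6K1 would suggest another target. For each sample, divide background-corrected acetylated fluorescence by total tubulin fluorescence and normalize to its control. Save aliquots to blot phospho-S6, phospho-Thr389 and their totals, remembering that S6K2 can sustain phospho-S6.

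I expect the drug to reduce acetylation in your rescued line, but support is slim, and the mutant outcomes remain open.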